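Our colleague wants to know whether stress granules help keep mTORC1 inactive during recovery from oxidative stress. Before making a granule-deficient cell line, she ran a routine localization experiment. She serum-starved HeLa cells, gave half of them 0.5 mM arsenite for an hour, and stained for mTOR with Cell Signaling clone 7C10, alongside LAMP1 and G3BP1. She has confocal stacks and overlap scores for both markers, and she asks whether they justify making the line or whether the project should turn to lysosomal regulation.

A quick decision from these scores could end the granule project for the wrong reason. Clone 7C10 reveals lysosomal mTOR but can leave granules blank even when another antibody finds mTOR in them. A clean knockdown would not settle the matter, because it tests only the signal that is visible. She should repeat the staining before deciding.

1. Keep 7C10 for lysosomes and add Santa Cruz sc-1549-R for granules. This is the change that matters most. If that antibody is unavailable, screen others against different mTOR epitopes on arsenite-treated cells.
2. Prepare parallel coverslips of untreated and stressed cells, using paraformaldehyde and Triton. Both antibodies are rabbit, so one coverslip gets 7C10 with LAMP1 and its partner gets sc-1549-R with G3BP1. Include both markers on each if host species permit.
3. Stain a further pair for Raptor. Arsenite moves this mTORC1 subunit from lysosomes to granules while 7C10 signal stays behind, so lysosomal mTOR does not prove that the intact complex is there.
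4. For each antibody, divide mean intensity inside the marker mask by that in nearby cytoplasm. Do not turn intensities from different antibodies into shares of total mTOR.
5. Confirm that mTOR-positive lysosomes cluster beside the nucleus in most stressed cells. Granule signal lies outside these clusters, so assign foci by their markers.
6. Test both antibodies by mTOR knockdown, paying particular attention to granules. Depleting RagA and RagB should also make the lysosomal staining diffuse.

The controls matter because the evidence for antibody selectivity is qualitative and cross-reactivity is not fully excluded. If granules contain Raptor and an mTOR signal that falls with knockdown, she has a reason to make the line and test their function. If they show Raptor alone, she should question the mTOR antibody before dropping the project.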